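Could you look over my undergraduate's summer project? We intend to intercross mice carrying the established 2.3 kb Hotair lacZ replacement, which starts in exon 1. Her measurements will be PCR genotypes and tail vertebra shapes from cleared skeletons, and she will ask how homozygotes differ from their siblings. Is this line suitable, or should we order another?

Your line is suitable. It causes trouble when people use its lacZ to locate Hotair expression, because it fails as a reporter. That job calls for the 0.43 kb exon 2 replacement. Your student is measuring bones, however, and both alleles give the same tail vertebra phenotype, so changing lines would gain her nothing.

Intercross heterozygotes, genotype the offspring, and prepare homozygous and wild-type skeletons at the same age. Have her score the vertebrae blind to genotype, and go ahead with the mice you have.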